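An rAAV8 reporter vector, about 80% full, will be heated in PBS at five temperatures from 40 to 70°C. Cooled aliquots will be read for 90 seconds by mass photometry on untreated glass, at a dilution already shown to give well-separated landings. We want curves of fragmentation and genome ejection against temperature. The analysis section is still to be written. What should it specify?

Overlapping events are what most reviewers would query, but the established dilution deals with them. Consider instead that the variable on your horizontal axis affects how particles get counted. When a sample supplies its own noise, that noise can trace a convincing response curve, and so can a proportion whose members are lost unequally.

Here the noise lies below 2 MDa and probably comes from capsids briefly visiting the glass. Beyond roughly 60°C, those with VP1/VP2 cling, so apparent fragmentation may fall as damage rises. Meanwhile, preferential loss of full capsids could be mistaken for ejection.

Don't equate low-mass counts with fragments, or correct them with buffer or unheated vector. Specify these steps.

1. At each temperature, and without heating, retain negative events and calculate unbinding/(binding + unbinding) in mirrored capsid windows. Flag low-mass spreads that track it on both sides of zero.
2. Report fragments only where sedimentation velocity at 230 and 260 nm confirms them.
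3. Measure with and without nuclease to identify free or tethered genomes.
4. Count empty and full capsids against spiked pBR322 on APTES-coated glass, repeating the background checks there. Read a rising empty fraction as ejection only if empties increase against that standard.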